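The inhibitor LDN-193189 is used to shut down SMAD1/5 signalling in cultured cells. It succeeds when the stimulus is the growth factor BMP, but leaves a residue with TGF-β, possibly because an adjacent receptor does some of the work.

Glucose is used to repress introduced genes in yeast. A highly active enzyme can inhibit growth despite this, probably through low-level expression, so an empty vector is needed as the reference. These cases share a pattern: nominal shutdown leaves something working.

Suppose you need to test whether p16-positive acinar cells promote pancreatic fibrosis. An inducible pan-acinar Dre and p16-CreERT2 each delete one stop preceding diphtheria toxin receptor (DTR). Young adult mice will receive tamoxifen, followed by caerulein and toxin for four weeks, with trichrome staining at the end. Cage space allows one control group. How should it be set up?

Look for the largest population that depends on one barrier, since even infrequent escape there can affect a whole organ. Here it is the acinar cells, whose last stop resembles the repressed yeast promoter. Leakage could let toxin scar the pancreas and disguise a benefit. This is the probable explanation for such fibrosis in liver, but remains a suspicion in pancreas. Whereas an empty vector removes the leak, your control needs to reproduce it.

1. Breed control littermates with the broad acinar driver and DTR, without p16-CreERT2.
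2. Pilot them on the full schedule without caerulein, with and without toxin, measuring cell death and collagen.
3. Change systems if that damage approaches the expected effect.
4. In the experiment, give both groups identical tamoxifen, toxin and caerulein.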